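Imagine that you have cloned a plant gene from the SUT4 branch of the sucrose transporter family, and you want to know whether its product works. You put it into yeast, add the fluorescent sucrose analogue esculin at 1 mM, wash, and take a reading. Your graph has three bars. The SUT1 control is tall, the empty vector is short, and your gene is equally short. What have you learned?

You have learned very little, because a working SUT4 can give exactly that graph. Remember that v/Vmax = S/(Km + S), where S is the substrate concentration. With a Km of 1 mM, your control runs at half speed. Suppose your protein has a Km of 8 mM. It runs at one ninth of its maximum, and if that maximum is modest, background swallows the whole signal.

So give it more substrate. At 8 mM, our imaginary protein reaches half speed too. Start there, at pH 5, which suits potato SUT4. The evidence is slim and labs have had mixed outcomes, so check for yourself. Compare 1, 2, 4 and 8 mM, with empty vector at every dose, and keep a dose that reliably pulls the bars apart.

Next, ask whether sucrose competes. Adding 20 mM should shorten your bar partway, while glucose or sorbitol should barely move it. And if the bar never rises? Your protein might reject esculin or miss the plasma membrane, so try radiolabelled sucrose before passing judgment.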